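An electrode in a midbrain slice excites norepinephrine axons along with dopamine neurons, and both activate the same receptors. Disable release from the dopamine neurons, and the leftover current exaggerates how much they still supply.

In worms, a weakened egg-fertilising pouch can appear to empty normally until the animal is held still, possibly because crawling helps expel embryos. Both examples warn that an untouched contributor can keep an outcome going.

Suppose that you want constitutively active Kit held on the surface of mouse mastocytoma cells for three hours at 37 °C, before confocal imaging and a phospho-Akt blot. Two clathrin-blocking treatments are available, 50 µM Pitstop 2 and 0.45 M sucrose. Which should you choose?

Both options target the same pathway, leaving any alternative free to carry the load.

| Case | Disabled | Still available |
|---|---|---|
| Slice | Dopamine neuron release | Norepinephrine axons |
| Worm | Pouch contraction | Possibly crawling |
| Kit | Clathrin uptake | Probably raft uptake |

Kit has a further complication: its alternative route appears to degrade it faster. A signal weakened by receptor loss could be misread as an effect of relocation.

Prefer Pitstop 2, which avoids osmotic stress, but remember that either treatment alone can deplete Kit instead of retaining it. Add 1 µg/mL filipin, which disrupts rafts, from the start. Because laboratories report mixed results, check your cells with vehicle, each drug and the pair. Require both plasma membrane staining and a mature Kit band, about 160 kDa, as strong as vehicle after correction for loading.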